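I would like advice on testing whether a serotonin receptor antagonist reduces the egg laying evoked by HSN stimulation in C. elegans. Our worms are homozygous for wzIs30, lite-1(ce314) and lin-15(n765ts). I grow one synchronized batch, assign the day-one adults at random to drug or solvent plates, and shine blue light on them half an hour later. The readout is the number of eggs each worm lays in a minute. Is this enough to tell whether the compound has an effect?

Yes, you can use this strain and compare the two treatments directly.

Homozygous wzIs30 causes abnormal HSN development in some animals. That can mislead a comparison between genotypes, because a mutant may be more susceptible than its control. In that setting, you would cross transgenic males to transgene-free hermaphrodites and assay heterozygotes. Your worms, however, share one genotype and are randomized as adults, after their HSNs have developed. Any with malformed neurons are equally likely to land in either group, so they can add scatter but cannot systematically favor one treatment.

Proceed as follows.

1. Pick late L4 hermaphrodites onto food containing all-trans retinal and keep them in the dark for 24 hours. Keep some siblings without retinal to confirm that the response depends on channelrhodopsin.
2. Decide on any exclusions, such as injured animals, before assigning treatments.
3. Prepare drug and vehicle plates with the same solvent concentration and similar lawns. Have someone code them.
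4. Randomize the adults, starting with about 20 per group. Stagger transfers so that each gets 30 minutes of exposure, and alternate between groups while recording.
5. Note any eggs laid during exposure, since a change in the supply of stored eggs could affect the later count.
6. Illuminate each worm for 60 seconds at a fixed intensity. Record its egg count and time to first egg, and keep nonresponders in the data.
7. Repeat with fresh batches on separate days. Report the difference between drug and vehicle with a confidence interval, accounting for day, along with the fraction that did not respond.

A reproducible drop means that the compound reduces evoked laying under these conditions. Identifying its target would take further work. If nothing changes, try other doses and exposure times, because the cuticle keeps many compounds out.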